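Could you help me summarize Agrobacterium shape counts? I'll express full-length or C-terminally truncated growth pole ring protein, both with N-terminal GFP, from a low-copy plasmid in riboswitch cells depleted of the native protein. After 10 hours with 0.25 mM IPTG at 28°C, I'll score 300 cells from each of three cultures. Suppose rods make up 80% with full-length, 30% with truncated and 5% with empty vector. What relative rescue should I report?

Let's put the three values on a line. Empty vector gives 5% rods, our background after depletion. Full-length protein adds 75 percentage points to that, and the truncated protein adds 25.

Before dividing, we should consider whether the bulky GFP could be causing the defect. Both constructs carry the same tag at the same end, and tagged full-length protein restores rods to 80%, so the tag is compatible with substantial function. Any shared cost is built into our reference. To explain the gap, GFP would have to impair the truncated protein much more than the full-length one. That is possible, but nothing here points to it.

We might also worry that leftover native protein supplies some rescue. The empty vector shows that it supports few rods on its own, and we subtract that background. It could still assist the truncated protein, which is a reason to describe the result as rescue in depleted cells, but it doesn't alter the calculation.

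So we report (30 − 5)/(80 − 5), or about 33% of full-length rescue, alongside the raw percentages and the spread across the three cultures. Dividing 30 by 80 would give 37.5% and wrongly credit the background to the construct. We could write, "The C-terminally truncated GFP fusion partially restored rod shape, achieving about one-third of the background-corrected rescue given by the full-length fusion after 10 hours of induction."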